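When does a poor score belong to the protocol? I've been reading that SOAPdenovo-Trans, a program for assembling RNA reads, loses many genes under the gentle read trimming that suits its rivals. Residual errors probably trouble it more.

In cell fusion assays, a peptide can rescue a truncated receptor, but the intact receptor's schedule understates the rescue, probably because assembly is slower. Both candidates get marked down on someone else's settings.

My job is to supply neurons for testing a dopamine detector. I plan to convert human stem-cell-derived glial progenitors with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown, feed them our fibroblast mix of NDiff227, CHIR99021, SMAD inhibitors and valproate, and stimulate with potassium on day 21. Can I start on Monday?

I too have inherited a setting, and a newcomer with different requirements will underperform in it. My medium is the trimming or the schedule, and my glia are the newcomer. They make few tyrosine hydroxylase (TH)-positive neurons in this mix, so I might blame a good detector for a weak signal.

I'll revise first. Doxycycline goes in at 2 µg/mL the day after transduction and stays. From day 3 I'll use B27/Neurobasal with growth factors, and no CHIR99021, SMAD inhibitors or valproate. That should raise TH efficiency roughly twelvefold, which is thinly replicated, so I'll stain sister wells at day 14. Our fibroblasts keep their CHIR99021, which helps them, and do better in an N2 base.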